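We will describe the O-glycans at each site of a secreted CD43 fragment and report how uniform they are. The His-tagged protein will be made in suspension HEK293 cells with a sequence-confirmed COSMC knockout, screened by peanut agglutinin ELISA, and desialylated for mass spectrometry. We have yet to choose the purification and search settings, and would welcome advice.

**Review.** The edit is confirmed, but it leaves the coding sequence of the working enzyme untouched. Lesions of that kind often lower activity without ending it. A classic fly "null" for the receptor Draper still makes some protein, probably enough to explain why it prunes neurons far better than a true null.

Here the untouched gene is C1GALT1, whose product might fold inefficiently without COSMC. If you purify or search for Tn alone, you could discard the evidence and claim a uniformity that your method created.

Mass spectrometry can reveal minor core 1 in COSMC-knockout protein that is negative in your ELISA. This isn't seen everywhere, so make checking it part of the aim. Purify through the tag or with Jacalin, which binds both structures, and avoid the Tn-selective lectin VVA. From the outset, allow HexNAc (+203.0794 Da) and Hex1HexNAc1 (+365.1322 Da) together on a peptide, and localize them by electron-transfer fragmentation. If later work demands protein free of core 1, budget for a C1GALT1 knockout and verification of its product.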